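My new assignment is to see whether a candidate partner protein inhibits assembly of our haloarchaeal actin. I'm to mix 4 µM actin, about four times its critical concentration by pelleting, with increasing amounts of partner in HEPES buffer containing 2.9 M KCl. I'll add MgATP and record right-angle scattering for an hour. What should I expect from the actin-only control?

I'm tempted to predict a signal simply because product will be there. But when detection also hinges on how material is organised, plenty can read as little or none. Motors bound to microtubules give only a weak diffraction signal if they wobble, since diffraction needs regularity on top of binding.

My counterpart to regularity is probably filament size or bundling. If the control is invisible, an inhibitor has no signal to reduce, and I could wrongly dismiss the partner.

For this actin, I should indeed expect a flat control: it pellets with ATP, but detectable scattering takes a crowding agent. I'll first try actin alone in 17.6% PEG 8000 with 3 mM MgATP, reading after three hours at 37 °C against ADP and protein-free controls. A concentration series should then break near the pelleting value. After that I'll titrate the partner, with partner-only blanks, and confirm the outcome by PEG-free pelleting.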